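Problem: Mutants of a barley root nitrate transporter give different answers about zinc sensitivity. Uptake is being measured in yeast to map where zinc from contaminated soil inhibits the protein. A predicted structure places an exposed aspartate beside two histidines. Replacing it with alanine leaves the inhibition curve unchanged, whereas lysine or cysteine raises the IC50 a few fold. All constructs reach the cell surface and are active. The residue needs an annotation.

Mark the predicted contact as doubtful, because inhibition survives removal of the side chain. Do not count the lysine and cysteine shifts as confirmation, since both substitutions can change inhibition from positions that do not normally bind zinc. Revisit the model, replace other nearby candidates with alanine, and titrate them beside wild type. Annotate the aspartate as "side chain not required for inhibition". Reports are mixed, and a real ligand is sometimes dispensable, so check its distance to the metal in a zinc-bound structure before deciding either way.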